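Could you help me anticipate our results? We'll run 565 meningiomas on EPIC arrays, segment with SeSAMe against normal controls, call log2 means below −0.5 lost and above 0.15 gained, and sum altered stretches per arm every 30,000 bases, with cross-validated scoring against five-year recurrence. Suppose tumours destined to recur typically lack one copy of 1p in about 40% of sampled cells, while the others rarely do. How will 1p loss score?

The key is how far this loss moves the signal. If 40% of sampled cells have one copy of 1p and the rest have two, the average is 1.6 copies. The expected log2 ratio is therefore log2(1.6/2), or about −0.32, which falls short of your −0.5 cutoff.

Reaching −0.5 requires loss in about 59% of cells, even with an ideal response. Methylation arrays usually compress copy number changes, so the observed shift will probably be shallower and the required fraction higher. Noise may push occasional short segments over the line, but long segments average many probes and should sit consistently above it. Summing every 30,000 bases cannot recover a loss already called neutral, and cross-validation will simply score those calls.

I therefore expect 1p loss to score at or near zero in most tumours of both groups, and to look weak or useless as a predictor, with an AUC near 0.5. A minority with unusually high affected fractions may be called, giving a specific but insensitive marker. That result would hide a real, strong association with recurrence.

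Before scoring, I would retain the continuous, length-weighted mean log2 ratio for 1p, or use a shallower loss cutoff, roughly −0.1 to −0.15, calibrated against the noise in your normals and copy-neutral arms. Any tuning against recurrence should stay inside the training folds. Checking a few shallow losses by FISH or SNP array would confirm the calibration. Analysed that way, 1p should separate the groups well.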